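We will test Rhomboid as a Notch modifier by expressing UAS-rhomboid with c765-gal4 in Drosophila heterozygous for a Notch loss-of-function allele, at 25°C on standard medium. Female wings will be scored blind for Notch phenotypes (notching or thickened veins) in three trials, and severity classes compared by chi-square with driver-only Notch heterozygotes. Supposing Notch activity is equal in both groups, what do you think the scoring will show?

With equal Notch activity, the obvious expectation is that both groups will show the same mild notching and vein thickening, and the chi-square will find no difference.

That requires Rhomboid to have no effect of its own on the scored traits. However, Rhomboid activates EGFR ligands, and its normal restriction to vein primordia helps determine where veins form. Because c765-gal4 drives expression broadly across the developing wing, UAS-rhomboid should turn intervein tissue into vein, giving thickened and extra veins, possibly with blistering, even when Notch is wild type. Only one group carries the transgene, and thickened veins count towards the Notch score. Blinding and three trials will simply reproduce that bias.

The missing control is c765-gal4 with UAS-rhomboid in females with two normal Notch copies, ideally sisters from the same cross, alongside driver-only wild-type females. Score margin notching separately from vein width and ectopic veins, then ask whether the combination departs from what the two separate effects predict. Notching is the more informative trait, and a Notch reporter or Cut staining at the disc margin would test activity more directly. If the vein phenotype saturates the scale, lower the temperature for all genotypes.

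As designed, the Rhomboid wings will most likely fall into significantly more severe classes, making Rhomboid look like an enhancer even though Notch activity is unchanged.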